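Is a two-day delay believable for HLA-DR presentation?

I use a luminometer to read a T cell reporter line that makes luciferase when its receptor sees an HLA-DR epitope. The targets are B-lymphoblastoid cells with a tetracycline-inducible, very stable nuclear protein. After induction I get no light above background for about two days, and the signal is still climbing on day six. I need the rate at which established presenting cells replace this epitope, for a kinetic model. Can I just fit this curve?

The telling detail is that your antigen is a stable nuclear protein starting from nothing. Class II feeds slowly on accumulated protein, so your curve includes the days spent building that stock. Fitting it could badly underestimate replenishment in established cells, and reading luciferase instead of cytokine does not change that.

Keep the cells induced until the signal levels off, then remove the displayed epitopes and time their return. You may have heard that acid does this only for class I. That belief concerns washes of a few minutes. A much longer treatment on ice can take class II recognition down to baseline too, leaving cells able to present again.

1. Make up 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1. Wash your targets in PBS, resuspend them gently in this buffer and keep them on ice for 20 minutes.
2. Pour in excess complete medium, then spin and wash several times.
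3. Take your zero point now. Put the other cells back in medium with inducer, alongside a flask that never saw acid.
4. Sample both flasks every few hours on the first day, then daily for several days.
5. As you collect each sample, treat it with 1% paraformaldehyde for 10 minutes, then 0.2 M glycine for 10 minutes, and wash. Skip this and your zero point will recover while sitting with the reporters.
6. Add reporters and read as usual. Check that they respond to fixed targets, and use graded peptide doses to find the range below saturation.
7. Calculate (acid-treated light − blank)/(untreated light − blank), with antigen-negative targets plus reporters as the blank.

The approach has been established for only a handful of epitopes, so test yours. The zero point should be almost nil; if it isn't, adjust the exposure. Check viability before and after reculture, and make sure stripped cells loaded with peptide still light up the reporters. In your model, call the result recovery of recognition, because you have not counted peptide molecules.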